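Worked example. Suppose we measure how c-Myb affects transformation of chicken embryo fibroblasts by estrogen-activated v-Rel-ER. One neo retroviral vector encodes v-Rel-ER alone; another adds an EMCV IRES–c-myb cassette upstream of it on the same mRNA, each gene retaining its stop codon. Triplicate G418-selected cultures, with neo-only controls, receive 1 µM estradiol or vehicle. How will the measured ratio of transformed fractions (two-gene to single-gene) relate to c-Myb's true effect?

The ratio measures c-Myb's effect only if both vectors supply comparable amounts of v-Rel-ER. In the single-gene vector, ribosomes reach its start codon in the ordinary way. In the two-gene vector, the order is IRES, c-myb, stop codon, then v-Rel-ER. The IRES delivers ribosomes to c-myb, and they terminate at its end. Nothing recruits them to the following gene, and reinitiation after such a long reading frame is very inefficient. Even a severalfold loss of Rel could reduce transformation, and the likely loss here is roughly one to two orders of magnitude or more. Only fortuitous splicing or rearrangement would be likely to rescue expression.

G418 offers no protection against this, because it selects for neo expression and leaves resistant cells that need not make any v-Rel-ER. Estradiol can activate only the fusion protein that exists. Any effects of the hormone or its solvent on the fibroblasts should be small, shared between vectors and visible in the neo-only cultures, so they would not explain a large difference. All of these controls could therefore look normal.

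The two-gene cultures will most likely show transformation near the neo-only background, while the single-gene cultures transform with estradiol. The ratio will approach zero after background subtraction, whether c-Myb truly inhibits, enhances or has no effect. It will look like strong suppression but will mainly report failed translation of v-Rel-ER.

The vector should be rebuilt with the IRES between the genes, preferably as v-Rel-ER–IRES–c-myb, and compared with a matched vector carrying an inert second reading frame. Western blots should confirm c-Myb expression and comparable v-Rel-ER levels before the ratio is interpreted.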